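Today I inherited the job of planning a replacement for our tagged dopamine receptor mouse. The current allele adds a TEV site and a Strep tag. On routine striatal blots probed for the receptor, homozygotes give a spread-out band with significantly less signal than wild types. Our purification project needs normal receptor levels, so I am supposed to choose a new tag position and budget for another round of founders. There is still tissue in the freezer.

The whole expense rests on weak signal meaning less receptor. However, even a short tag can smear a band and make normal levels look deficient. I should take this one off before redesigning anything.

I will lyse both genotypes without SDS, heat or cysteine-alkylating inhibitors and give each lysate matched TEV and mock incubations. My pilot will use 1:50 enzyme to protein by mass, pH 8, 1 mM DTT and one hour at 30°C, extended until the receptor loses its tag signal and runs as one band near wild type. Then I will denature, blot all four conditions together for the retained receptor, and measure whole band regions against loading.

The decision depends on the cleaved ratio of knock-in to wild-type means and its confidence interval across mice, provided TEV leaves wild-type signal alone. A ratio close to one, backed by native-receptor immunostaining, removes this reason for rebuilding. Some tags really do reduce expression, so a persistently low ratio would support a new allele. The founder order can wait for that answer.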